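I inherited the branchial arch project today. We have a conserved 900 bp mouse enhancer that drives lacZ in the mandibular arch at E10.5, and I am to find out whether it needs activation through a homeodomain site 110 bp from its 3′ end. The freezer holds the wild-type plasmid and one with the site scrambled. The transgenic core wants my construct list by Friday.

A blank arch from the scramble would not settle this. I will add a second full-length substitution with unchanged spacing, in case the first creates a binding site. Still, both might damage a local protein complex that then shuts down an otherwise capable enhancer.

The comparison I most need is removal of the neighborhood. I will trim 160 and 220 bp from the 3′ end and inject these beside wild type, scoring pattern, strength and stained embryos out of all transgenics. If substitutions and trims both weaken staining, activating input is supported.

If only the substitutions fail, I will invert about 60 bp around the site, with and without the scramble, then repeat with other breakpoints. Staining from both versions would favor local disruption. Evidence for such rescue is thin, so I cannot count on it.

The trims could also conceal a real activator by taking away an adjacent repressor. Before rejecting activation, particularly if inversion fails to rescue, I will mutate neighboring sites alone and with the scramble, looking for stronger or recovered staining. My conclusions will cover only the reporter.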